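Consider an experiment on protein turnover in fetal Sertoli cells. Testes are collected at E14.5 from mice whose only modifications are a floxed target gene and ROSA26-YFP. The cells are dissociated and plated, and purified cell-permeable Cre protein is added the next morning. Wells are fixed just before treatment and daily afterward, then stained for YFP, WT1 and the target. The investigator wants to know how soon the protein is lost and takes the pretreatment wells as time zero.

Baselines need care when a transgene supplies Cre in the embryo. AMH-Cre, though cited at E14–15, can activate a reporter in essentially all Sertoli cells by E12.5, with protein loss roughly a day later. Reports conflict, so users of that line should check onset themselves by sampling before E12.5.

Here the cells first encounter Cre when it is added to the dish, so time zero is valid. Proceed normally: score the fraction of YFP-positive Sertoli cells lacking protein each day, compare with vehicle-treated wells, and report the interval after treatment in which loss occurs.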